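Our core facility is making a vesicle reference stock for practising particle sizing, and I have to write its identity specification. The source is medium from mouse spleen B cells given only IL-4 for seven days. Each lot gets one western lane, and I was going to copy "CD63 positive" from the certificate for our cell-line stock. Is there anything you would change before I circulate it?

Change it to "CD9 positive." A marker that suits your cell line could fail sound lots here. In these B cells the stimulus shapes the blot: IL-4 alone yields dependable vesicle CD9, whereas strong CD81 comes with lipopolysaccharide (LPS) and strong CD63 with LPS plus IL-4. Specify 10 µg of non-reduced protein, with a 22–27 kDa band clearly stronger than in cell-free medium processed alongside, since serum may carry CD9. State that absent CD63 or CD81 does not fail a lot. Supporting data are sparse, so verify this on your first lot.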